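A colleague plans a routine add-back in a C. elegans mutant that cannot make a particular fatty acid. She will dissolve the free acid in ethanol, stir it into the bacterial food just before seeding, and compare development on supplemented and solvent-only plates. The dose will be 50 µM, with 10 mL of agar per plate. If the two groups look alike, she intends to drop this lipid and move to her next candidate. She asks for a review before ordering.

The plan should start with the fatty acid's methyl ester, because a free acid can fail even when the lipid matters. In daf-7;fat-3 worms at 20°C, methyl arachidonate mixed into the food at 50 µM reduces dauer formation, while the same dose of free arachidonic acid gives no detectable rescue. Her rule for dropping candidates would wrongly discard arachidonate in that assay.

Will her lipid behave the same way in her mutant? My best guess is that it could well do so, since other fatty acids can also be more active as esters. That is enough to justify such a cheap change. I would proceed as follows.

1. Prepare a 100 mM stock of the methyl ester in ethanol.
2. Calculate the dose over the agar volume. At 50 µM, each 10 mL plate needs 0.5 µmol, which is 5 µL of stock.
3. Mix that amount into each plate's portion of bacteria and seed immediately. Give the control bacteria 5 µL of ethanol per plate.
4. Hold cholesterol and temperature constant, and prepare equal numbers of plates for each condition.
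5. Include a treatment known to rescue the mutant, if one exists. This checks that the defect is reversible, although it does not show that the fatty acid entered the worms.
6. Add similar numbers of synchronized animals, and score all groups at the same age.

The stopping rule also needs to change. If the ester leaves development unaltered, she should try a range of doses and measure the lipid or its products in washed worms. Those measurements help separate a supplement that never arrived from one that arrived and did not help.

My recommendation is to order the ester, and to keep the candidate on her list after a negative result until dose and uptake have been checked.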